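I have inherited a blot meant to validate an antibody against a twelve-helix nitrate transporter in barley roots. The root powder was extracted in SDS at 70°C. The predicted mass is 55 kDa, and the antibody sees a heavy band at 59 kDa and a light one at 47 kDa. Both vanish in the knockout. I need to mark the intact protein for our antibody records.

Bands like these arise from whatever survives or forms during extraction. Hot SDS can gather most of a multipass protein into one tidy aggregate about a quarter above the monomer, which itself often runs below prediction. A knockout would lose both. Before marking anything, I will extract root membranes overnight at 4°C in 1% dodecyl maltoside, clarify, denature overnight in reducing SDS buffer at room temperature, and blot alongside the hot extract. If 47 gains as 59 fades, 47 is my likely monomer. If nothing changes, 59 may be genuine.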